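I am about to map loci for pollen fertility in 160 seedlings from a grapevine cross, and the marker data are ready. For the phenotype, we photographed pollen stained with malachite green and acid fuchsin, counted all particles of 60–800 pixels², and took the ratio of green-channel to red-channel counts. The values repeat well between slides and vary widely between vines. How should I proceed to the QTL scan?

Recalculate the phenotype first. Some grapevine genotypes have small fuchsin-positive blobs attached to their viable grains, probably extruded cytoplasm. Your 60-pixel² floor may accept them in green, while red never records them. Each vine's score is then multiplied by one plus its number of counted blobs per viable grain. That error repeats well, and if the tendency segregates, you could map a locus for blob formation and call it fertility.

1. Look through images from the parents and seedlings, and measure blobs and both classes of grain.
2. Leave the red floor at 60 if it retains the smallest aborted grains.
3. Move the green floor to just short of the viable grains of your smallest-grained seedling. A value of 100 pixels² may suit, but your measurements must decide.
4. Recompute 100 × summed green / summed red from about 1,000 grains per vine.
5. Check outlines and hand counts vine by vine, starting with those whose scores changed most.

Then scan the corrected trait. I cannot predict how much it will change in this family, so scan the old values too, and distrust any peak that appears only with them.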